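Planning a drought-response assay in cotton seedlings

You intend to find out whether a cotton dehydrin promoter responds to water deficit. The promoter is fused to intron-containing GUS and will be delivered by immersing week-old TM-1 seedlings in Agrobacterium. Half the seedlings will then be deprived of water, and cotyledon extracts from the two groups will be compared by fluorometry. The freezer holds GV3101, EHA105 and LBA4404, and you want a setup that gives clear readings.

Drought is a stress, and so is inoculation, so your watered controls may already be partly induced. Choosing the brightest strain is risky here. LBA4404 can give about four times the activity of EHA105 and ten times that of GV3101, but it also induces the wound marker GhWRKY40 most strongly. Use EHA105 with Tween 20.

1. Degas half-strength MS (pH 5.8) containing 3% sucrose and 165 µM acetosyringone.
2. Soak surface-sterilized, seven-day-old seedlings in it for two hours, then apply 0.7 kg/cm² vacuum for two minutes. Bacteria present during the vacuum kill seedlings.
3. Suspend EHA105 at OD600 0.8–1.0 in the same solution with 0.01% Tween 20. This raises signal without further inducing the marker, whereas Silwet L-77 raises both.
4. Shake the seedlings in it for five hours at 25 °C and 120 rpm, and wash twice. Include spares, as only about 60% transform.
5. Grow them on solid half-strength MS with 50 µg/mL each of kanamycin and rifampicin, without cefotaxime, under 16-hour days at 26/20 °C.
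6. Time the water deficit to end at harvest on day five. The marker roughly doubles by day seven.
7. Report 4-MU per minute per milligram of protein, minus a promoterless control in the same strain. Measure GhWRKY40 against GhUBQ7 by qRT-PCR, expressing induction over mock-inoculated seedlings as 2^(−ΔΔCt).

The strain ranking comes from a single promoter, so yours could gain much less from LBA4404. Before the main experiment, try both strains with your construct, 35S intron-GUS, and promoterless and mock controls, using at least three seedlings each. If EHA105 clears background, keep it. Otherwise, switch only if LBA4404 boosts both constructs similarly and its marker induction is tolerable for a drought question. If it boosts only yours, suggesting infection-driven expression, or fails to boost yours, stay with EHA105.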